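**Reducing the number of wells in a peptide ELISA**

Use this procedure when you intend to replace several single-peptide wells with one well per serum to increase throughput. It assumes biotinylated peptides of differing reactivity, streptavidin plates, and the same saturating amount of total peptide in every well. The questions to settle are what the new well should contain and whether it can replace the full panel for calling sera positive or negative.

Do not expect the individual signals to sum. Most often the combined well reads below the serum's best peptide, and some sera cross from positive to negative. Whether that comes from looser antibody binding or merely from having less of each peptide, the steps are the same.

1. **Select for strength first.** A dozen strong peptides detect far more positives than a dozen moderate ones. Including everything useful also cuts each peptide's share, which is 1/N for N peptides.
2. **Coat an equimolar mixture at 25 pmol total per well.** Coat individual wells alongside it. Reports from different labs range from no penalty to substantial losses, and even three peptides on streptavidin can cost roughly a quarter of positives, so small mixtures need testing too.
3. **Pick about 15 positive sera, plus negatives.** Include weak sera and those that recognize a single peptide. A set of uniformly strong sera can conceal a poor mixture.
4. **Use the same detection for both layouts.** Different conjugates or substrates would confuse the comparison.
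5. **Calculate each layout's cutoff from the negatives, at equal specificity.** The combined well can require a higher threshold, so the old cutoffs cannot be carried over.
6. **Tally the positives that become negative.** Do this for each antibody class or subclass of interest, since an acceptable loss for one does not predict the loss for another.
7. **Adjust the composition by that tally.** If too many sera are missed, try a shorter or stronger list. A moderate peptide earns a place only by adding more positives than it removes.
8. **Repeat with sera that played no part in selection.** This shows whether the choice holds beyond the development set.

Adopt the single well if it preserves the positives your project needs in both sets. Otherwise, continue with the full panel in separate wells.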